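Genus-specific PCR primers are meant to let an ecologist count the species of one diatom genus in seawater. In the Arctic, primers for Pseudo-nitzschia also amplify a common diatom of another genus. Its product is of a plausible size, so it passes as an extra species until identified by sequencing.

Specificity holds only among the populations against which it was tested. Elsewhere, a tool may take in strangers, and what they contribute is booked to the intended group.

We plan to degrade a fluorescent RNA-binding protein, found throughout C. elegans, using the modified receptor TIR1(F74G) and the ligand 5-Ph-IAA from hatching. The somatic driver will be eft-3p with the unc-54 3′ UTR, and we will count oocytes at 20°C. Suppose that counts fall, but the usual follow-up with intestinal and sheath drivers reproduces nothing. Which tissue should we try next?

The driver corresponds to the primers, and the soma to the intended genus. Germ cells could be the stranger. If their loss of protein explains the counts, a search through neurons, muscle and skin would pursue a somatic signal that doesn't exist. Unlike a stray PCR product, however, their contribution can't simply be struck from the results. It needs its own experiment.

Try the germ line next. With ordinary TIR1, this driver can strongly deplete targets there, probably because it is weakly expressed in germ cells. Findings vary among laboratories, and the modified receptor needs its own check. Measure germ cell fluorescence for every driver, with and without ligand, against tagged animals lacking the receptor. Then express the receptor from sun-1p. If oocyte counts fall, the protein has a germline role. If equally deep germline depletion does nothing, resume the somatic search, accepting a tissue only when germline protein is preserved.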